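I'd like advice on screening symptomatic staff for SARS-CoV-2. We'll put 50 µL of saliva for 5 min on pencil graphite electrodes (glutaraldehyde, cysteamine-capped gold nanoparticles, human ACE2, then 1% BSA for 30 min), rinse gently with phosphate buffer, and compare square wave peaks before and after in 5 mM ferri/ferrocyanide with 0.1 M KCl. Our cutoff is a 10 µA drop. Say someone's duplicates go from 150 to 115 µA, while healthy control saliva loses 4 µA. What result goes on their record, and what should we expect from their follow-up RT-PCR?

Let's start with what the current tells us. Ferri/ferrocyanide has to reach the electrode to give a peak, and virus or spike protein captured by ACE2 obstructs it. We've lost 35 µA, about 23% of the signal, which is 3.5 times our cutoff and nearly nine times the healthy control's loss.

Could saliva alone do that? Mucins and other proteins foul electrodes, and a sick person's saliva may contain more of them. But our control puts ordinary fouling and handling at about 4 µA after blocking and rinsing. Even doubling that leaves us below the cutoff, so it matters mainly for borderline readings.

Could another virus be sticking? Influenza, RSV and rhinoviruses don't use ACE2, so they would have to adsorb nonspecifically to a BSA-blocked surface and survive the rinse. They add very little material beside the salivary protein already present, making an extra 31 µA implausible. The real exception is the seasonal coronavirus NL63, which does bind ACE2. We can't exclude it with this electrode, but it usually accounts for a small share of adult respiratory illness. It would become a serious alternative if it were circulating locally while SARS-CoV-2 was scarce.

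So we record a positive SARS-CoV-2 screen, presumptive pending RT-PCR, with a 35 µA drop in duplicate against a 10 µA cutoff, and follow the workplace precautions for a positive. We should expect RT-PCR on a promptly collected sample to be positive too.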